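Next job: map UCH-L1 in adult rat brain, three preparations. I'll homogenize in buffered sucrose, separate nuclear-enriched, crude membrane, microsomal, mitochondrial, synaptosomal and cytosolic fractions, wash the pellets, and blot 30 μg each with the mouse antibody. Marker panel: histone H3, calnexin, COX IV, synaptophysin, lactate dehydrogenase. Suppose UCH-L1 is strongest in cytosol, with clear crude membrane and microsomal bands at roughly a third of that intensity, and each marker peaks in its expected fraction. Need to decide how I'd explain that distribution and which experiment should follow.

The obvious reading is that UCH-L1 is mainly soluble, with a smaller pool attached to membranes.

Could carried-over cytosol explain the pellet bands? At equal loading, a third of the cytosolic signal would require roughly a third of the pellet's protein to be cytosol. Washing removes far too much loose supernatant for that. Sealed nerve terminals do retain cytoplasm and will contribute to the crude membrane band, but that is a poor explanation for an equally strong band in washed microsomes. Lactate dehydrogenase, already on the panel, measures this background, and I expect its microsome-to-cytosol ratio to be well below that of UCH-L1.

The next experiment should ask how the protein is held. I'll open the membranes hypotonically, extract with buffer, high salt, carbonate at pH 11 or detergent, then re-spin and blot, using calnexin as the integral control. Release by salt or carbonate would indicate peripheral binding, while a need for detergent would suggest hydrophobic attachment.

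My interpretation remains a predominantly cytosolic protein with a real membrane-associated minority.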